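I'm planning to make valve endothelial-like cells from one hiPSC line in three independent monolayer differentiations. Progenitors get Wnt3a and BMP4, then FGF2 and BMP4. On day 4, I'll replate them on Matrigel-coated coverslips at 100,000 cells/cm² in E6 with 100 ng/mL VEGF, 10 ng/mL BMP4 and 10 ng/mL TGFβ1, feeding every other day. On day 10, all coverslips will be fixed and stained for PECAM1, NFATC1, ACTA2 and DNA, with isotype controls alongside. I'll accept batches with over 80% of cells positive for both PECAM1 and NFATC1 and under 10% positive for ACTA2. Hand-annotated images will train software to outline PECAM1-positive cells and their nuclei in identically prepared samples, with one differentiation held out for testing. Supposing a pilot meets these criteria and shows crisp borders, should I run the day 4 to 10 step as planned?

The ingredient I'd look at hardest is TGFβ1, because together with BMP4 it can push endothelial cells toward a mesenchymal state. Your 10 ng/mL is about 0.4 nM, plenty to engage its receptors, and six days is long enough for junctions to loosen. That would cost you the very borders the software needs. But it would show up as lost or ragged PECAM1 and rising ACTA2, and your pilot, read on the day you'll actually use the cells, has crisp borders and under 10% ACTA2. Whatever they might become later, you'll have fixed them by then.

Could the factors run low between feeds? With 100,000 cells per square centimetre, some will be consumed or decay over two days. VEGF starts at roughly 2.5 nM, though, well above what its receptors need, and the pilot went through the same dips at the same density. Any depletion is already part of a recipe that gives you acceptable cells, so daily feeding would change their exposure without solving a known problem.

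As for the staining, NFATC1 isn't unique to valve endothelium, and isotype controls only tell you about nonspecific background. That would limit a strong claim about valve identity or function. You're outlining PECAM1-positive cells and their nuclei, however, and for that you need clear junctions and a DNA stain. Background binding is very unlikely to draw crisp cell borders.

The software could also look better than it is if training and test images shared a batch's quirks, but holding out a whole differentiation deals with that. One test batch from one line gives only a rough idea of how performance varies, and says little about other lines. Still, it matches your intended use on identically prepared samples.

I can't promise that all three differentiations will pass, since hiPSC batches vary, but your acceptance criteria will catch those that don't. Given that pilot, I'm fairly confident in the conditions, so yes, run days 4 to 10 as planned.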